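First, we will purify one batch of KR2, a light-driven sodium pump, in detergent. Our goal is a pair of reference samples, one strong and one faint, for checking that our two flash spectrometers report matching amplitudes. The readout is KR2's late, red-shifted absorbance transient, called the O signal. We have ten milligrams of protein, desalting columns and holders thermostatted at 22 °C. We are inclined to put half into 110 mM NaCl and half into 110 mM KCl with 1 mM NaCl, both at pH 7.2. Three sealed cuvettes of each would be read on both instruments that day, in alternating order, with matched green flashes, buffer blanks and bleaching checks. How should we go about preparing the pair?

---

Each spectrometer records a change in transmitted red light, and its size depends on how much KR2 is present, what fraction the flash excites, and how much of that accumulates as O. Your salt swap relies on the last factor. With about a hundredth as much sodium available, uptake should slow and much less O should accumulate. Whether the potassium replacing it is merely a spectator cannot be reasoned out from your design. Limited experimental evidence on KR2 indicates that it can be weakly pumped and add a small O signal, though not every laboratory agrees. If you later want to identify the responsible ion, check with a bulky, non-transported cation in place of potassium.

Could that ambiguity make your spectrometers appear to disagree? It could not, because each sealed cuvette is read on both, at the same temperature and with matched flashes. Its absorbance change only has to be repeatable, whatever causes it. Your alternating order and bleaching checks will reveal any deterioration during the day.

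I would go ahead with your two buffers at pH 7.2, using the desalting columns and keeping protein and detergent concentrations equal. Look at the first faint trace to choose how many flashes to average. I am confident that the pair will give you a fair instrument comparison.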